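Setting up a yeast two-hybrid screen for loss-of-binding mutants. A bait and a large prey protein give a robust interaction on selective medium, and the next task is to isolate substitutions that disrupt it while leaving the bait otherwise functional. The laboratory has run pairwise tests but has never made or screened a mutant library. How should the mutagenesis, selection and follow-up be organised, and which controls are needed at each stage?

Mutagenise the bait by error-prone PCR, screen for loss of prey binding, and require that mutants still bind a second partner. Most non-binders will be truncated or misfolded, so that filter matters most.

1. Establish conditions with wild-type bait and empty vectors, titrating 3-AT to the lowest concentration that suppresses HIS3 background.
2. Aim for one or two changes per coding sequence. Co-transform the product with gapped bait vector sharing about 40 bp at each end. Vector alone should give few colonies, and unmutagenised product reveals the background of false negatives. Sequence ten to twenty clones to check the rate.
3. Array a few thousand colonies, selecting only for the plasmid, and mate them to strains carrying the prey, the second partner or empty vector. Include wild-type and empty bait on every plate.
4. Replica-plate the diploids onto selective medium, keeping clones that fail only with the prey. Without a second partner, use a C-terminal reporter fusion to exclude truncations.
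5. Rescue the plasmids, retransform, sequence and blot for full-length protein. Separate multiple substitutions and retest each.
6. Look for surface clusters on a structural model, then confirm by co-IP and an independent assay of bait function.

If hits are rare, URA3 counterselection on about 0.1% 5-FOA handles larger libraries, although it needs a suitable strain and also enriches nulls.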